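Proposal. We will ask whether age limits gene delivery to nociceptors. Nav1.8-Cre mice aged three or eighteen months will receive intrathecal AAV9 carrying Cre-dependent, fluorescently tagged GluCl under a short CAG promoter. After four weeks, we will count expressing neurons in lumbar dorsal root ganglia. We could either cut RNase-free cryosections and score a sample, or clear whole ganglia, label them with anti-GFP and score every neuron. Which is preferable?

Review. Scoring every cell is attractive, but that option rests on seeing a protein of which each cell may contain very little. Where positives barely rise above background, small shifts in the cutoff move many cells between categories, and counting more of them doesn't help.

Tagged GluCl delivered this way can be too dim for dependable antibody scoring, probably because the channel fusion accumulates poorly. Both age groups would probably be undercounted, and not necessarily equally, so a difference in brightness could be reported as a difference in delivery.

Take the cryosections, and use them for amplified in situ hybridisation against the tag's mRNA. For each age, process matching sections with a negative-control probe, and set the cutoff at their mean plus two standard deviations. Check RNA quality with a positive-control probe, then score roughly 300 neurons or more per animal at fixed imaging settings. Please also budget for Cre-negative mice of both ages given the same viruses, since uninjected tissue cannot reveal leak.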